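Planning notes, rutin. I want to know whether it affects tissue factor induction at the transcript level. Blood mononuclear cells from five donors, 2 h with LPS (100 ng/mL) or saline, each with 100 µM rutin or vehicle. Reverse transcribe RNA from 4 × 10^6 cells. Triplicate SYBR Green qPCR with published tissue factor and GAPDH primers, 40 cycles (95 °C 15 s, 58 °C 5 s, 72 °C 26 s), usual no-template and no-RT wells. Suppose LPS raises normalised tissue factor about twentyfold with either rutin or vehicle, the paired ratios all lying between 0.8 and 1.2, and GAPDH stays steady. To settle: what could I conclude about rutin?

I could conclude that 100 µM rutin has no appreciable effect on LPS induction of tissue factor mRNA in these cells at 2 h.

The twentyfold rise shows that the cells responded and that the assay has room to detect inhibition. Each donor is its own control, and all five ratios lie within 20% of no change. That is about a third of a cycle at most, comparable to ordinary qPCR scatter. A halving would have shifted the result by a full cycle and should have been obvious. Steady GAPDH means that normalisation is not hiding a change.

SYBR Green also reports primer dimers, so could they be flattening a real difference? They would have to supply much of the signal in the stimulated samples. But dimers do not increase with LPS, and those samples cross threshold a little over four cycles before the saline ones. Even if the entire saline signal were dimer, it would amount to only about 5% of the stimulated signal, shared by rutin and vehicle. Dimer formation that strong would also show in the no-template wells. It cannot account for the matching results.

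Wording for the write-up: rutin at 100 µM did not alter LPS-induced tissue factor mRNA accumulation at 2 h in mononuclear cells from five donors. Any effect it has on tissue factor protein or activity under these conditions would most likely arise downstream of the transcript.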